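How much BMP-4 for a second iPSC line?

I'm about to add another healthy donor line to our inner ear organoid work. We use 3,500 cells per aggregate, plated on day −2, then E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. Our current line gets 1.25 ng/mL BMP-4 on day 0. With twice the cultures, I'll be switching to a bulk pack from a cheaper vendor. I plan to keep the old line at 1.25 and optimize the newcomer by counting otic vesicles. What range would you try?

Best answer: Spend your effort on the bulk pack first. Healthy lines tend to share a working dose when the BMP-4 comes from one lot. Changing the vendor or lot is the bigger worry, with reported shifts as large as 1.25 to 20 ng/mL. That might reflect the protein's activity or the way it is dissolved and stored, and neither has been shown to be the cause. Either way, your old line can't be assumed to stay at 1.25, and if the newcomer needed more, you could mistake a bottle effect for a donor effect.

Here is what I'd do.

First, make up the bulk pack and freeze it in single-use aliquots. Put your familiar line through 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL, leaving the rest of your recipe alone.

Next, take pictures on day 3 of ten or so aggregates at each concentration. Measure how thick the outer epithelium is at three points per aggregate and take the average. You want roughly 36 µm, plus or minus 6. Extra BMP-4 thins it, so if you were to see 50 µm you would go up, and at 22 µm you would go down. Don't leave this until later in the week, since about half of lines get too dense to read. Skip area and roundness, which behave less consistently between lines.

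Then keep the entire series going to day 21. Stain for CDH1, TFAP2A and SOX10, and count how many aggregates at each dose have positive vesicles. Experience with this differs across labs, so see for yourself whether your winner is the one that measured near 36 µm. If they disagree, trust the staining.

Finally, start the new donor at that winning concentration and check it with the same stain. If it induces well, run both lines at that dose until the pack is finished. If it doesn't, give that line its own series.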